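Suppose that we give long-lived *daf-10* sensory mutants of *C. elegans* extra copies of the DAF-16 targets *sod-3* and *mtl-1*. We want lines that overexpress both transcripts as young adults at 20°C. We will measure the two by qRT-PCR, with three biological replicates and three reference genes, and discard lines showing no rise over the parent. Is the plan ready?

Candidates will be thrown away for lacking one response. That is risky when the response stands in for a broader activity, which may be present without producing it. An injured rat that declines to grip a rotating rod, for example, scores zero however well it can walk.

These worms offer just such a trap. Their longevity largely requires DAF-16, yet *sod-3* and *mtl-1* are not induced, and the DAF-16-like signature consists mainly of lowered repressed targets. A claim about DAF-16 would need targets in both directions and genetic controls.

Here, however, the two transcripts stand in for nothing. Their abundance is the very property being selected. A line with no rise may well have active DAF-16, but it still isn't an overexpressor. Run the plan as written, and keep the lines in which both transcripts reproducibly exceed the parent's.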